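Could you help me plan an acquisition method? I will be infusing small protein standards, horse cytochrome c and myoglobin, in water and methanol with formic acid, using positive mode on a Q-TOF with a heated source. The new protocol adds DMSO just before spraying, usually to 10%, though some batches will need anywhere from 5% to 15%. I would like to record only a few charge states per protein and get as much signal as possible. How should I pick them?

Pick them from a control sprayed at your working DMSO concentration. Under your conditions, average charge falls above about 3% DMSO and is about one to three lower near 15%. Windows copied from plain solvent can miss the best peaks, as can windows placed on the assumption that DMSO supercharges. Results differ between labs, so confirm both the direction and the size on your instrument.

1. Begin with a scan that covers the DMSO-free envelope with room on both sides, and more toward higher m/z. Keep it that wide until you have measured the control.

2. Prepare each protein without DMSO and with 10%, matching the final protein and acid concentrations. Hold the source settings fixed.

3. Infuse the plain sample, then the DMSO sample. Flush well, since DMSO lingers in tubing, and repeat the plain sample.

4. Calculate each run's average charge as Σ(zI)/ΣI, where I is the intensity at charge z. Use the whole envelope, because lower states grow as higher ones fade.

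5. If DMSO shifts the average in either direction by more than the two plain runs differ, use the envelope measured in DMSO. Otherwise, the plain-solvent windows will do.

6. Select the adjacent states with the greatest summed intensity and convert them with m/z = M/z + 1.007. M is the average mass without any cofactor that acid releases, so leave out myoglobin's haem but include the covalently bound haem of cytochrome c.

7. Repeat for your other DMSO levels. You could instead merge a constant protein flow with DMSO and diluent streams on a programmable multichannel pump, changing their ratio at constant total flow in about forty one-second steps. Correct for dilution and transit delay, and flush between runs. This works, but has not been shown to beat premixed samples.

Start with the premixed 10% control, and save a set of windows for each concentration you use.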